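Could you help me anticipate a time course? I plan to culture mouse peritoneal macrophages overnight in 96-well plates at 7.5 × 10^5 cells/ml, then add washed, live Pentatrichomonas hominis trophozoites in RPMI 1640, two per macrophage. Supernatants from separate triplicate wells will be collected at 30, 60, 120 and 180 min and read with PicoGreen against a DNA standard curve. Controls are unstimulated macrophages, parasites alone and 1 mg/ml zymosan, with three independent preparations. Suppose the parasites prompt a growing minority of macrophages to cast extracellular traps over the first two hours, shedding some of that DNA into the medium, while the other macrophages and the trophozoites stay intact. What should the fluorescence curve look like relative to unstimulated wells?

PicoGreen reports double-stranded DNA in the collected medium, so it sees the shed fraction of the traps and misses much of what stays attached. As a rough estimate, 7.5 × 10^5 cells/ml at 6 pg per cell represents 4.5 µg/ml of DNA. If a tenth of the cells cast traps and a tenth of that DNA is shed, the gain is about 45 ng/ml, comfortably measurable.

Necrosis would give the same signal, and death of a few percent of the cells could rival it. Here, however, the remaining macrophages and the trophozoites stay intact. Spontaneous leakage from overnight culture is shared with the unstimulated wells, and the parasite-only wells account for DNA carried in with the inoculum. Necrosis therefore does not alter the prediction, although fluorescence alone would not prove that traps were the source.

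A difference that would not cancel is nuclease activity from the parasites, which would act on released DNA only in the cocultures. To erase the rise, it would have to destroy DNA about as fast as it appears. Washing removes enzyme accumulated during culture, the incubation is short, and PicoGreen still detects moderately fragmented DNA, so some attenuation is more plausible than a flat curve. Similarly, protein-bound DNA may fluoresce less than the naked standard, understating the concentration without changing the trend.

The coculture curve should therefore start near or slightly above the unstimulated curve at 30 min, separate from it by 60 min and climb through 120 min. If trap formation then stops, it should level off or rise more slowly to 180 min, because each well records accumulated DNA. Unstimulated and parasite-only wells should stay low and fairly flat, while zymosan should give a rise. The exact fold increase depends on the background and the fraction shed.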